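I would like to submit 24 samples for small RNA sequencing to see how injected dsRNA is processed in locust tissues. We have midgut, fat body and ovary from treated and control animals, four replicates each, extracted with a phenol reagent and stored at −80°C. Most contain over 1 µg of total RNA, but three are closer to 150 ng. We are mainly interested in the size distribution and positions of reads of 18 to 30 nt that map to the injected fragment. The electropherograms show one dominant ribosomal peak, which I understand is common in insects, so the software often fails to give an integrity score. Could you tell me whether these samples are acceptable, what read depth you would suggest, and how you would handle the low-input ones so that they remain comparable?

Yes, these should be acceptable, including the 150 ng samples. The single peak is normal because insect 28S rRNA splits on heating and runs with 18S, so a sharp peak with little smearing is a better guide than the score.

1. Prepare all 24 libraries from the same input, about 100 ng measured by fluorometry, using one low-input kit and the same PCR cycle number. Randomised adapters reduce the ligation bias that distorts positional profiles, and UMIs help identify duplicates.

2. Aim for 20 million single-end reads per sample, at 50 to 75 bases, since fragment-derived reads may be a small fraction. Sequence more deeply afterwards if coverage is sparse, particularly in ovary, where piRNAs take many reads.

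3. Trial 100 ng from a plentiful sample of each tissue first, as the three scarce ones allow only one attempt. If adapter dimers dominate, dilute the adapters and gel purify, retaining inserts of about 15 to 40 nt.

4. Process everything together, or balance batches by tissue and treatment. Normalise to miRNA reads within each tissue, and check that your conclusions hold without the three scarce samples.

Before submitting, confirm that any column cleanup retained small RNAs, and include the injected sequence. A peak around 21 to 23 nt on both strands would support Dicer processing, whereas a broad spread suggests degradation.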